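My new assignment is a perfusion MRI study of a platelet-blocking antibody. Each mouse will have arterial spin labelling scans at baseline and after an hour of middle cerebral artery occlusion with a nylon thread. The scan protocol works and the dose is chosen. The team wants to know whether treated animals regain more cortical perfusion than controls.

Better imaging will not help if controls recover anyway. Removing bare nylon can restore roughly four-fifths of flow, masking an antithrombotic effect. To encourage lasting thrombosis, I will repeatedly dip heat-blunted, disinfected threads in 1 mg/ml fibrillar collagen and air-dry them, confirming about 5 µg apiece by batch weighing. Recovery may then stop near one-third, giving the antibody something to improve. Since this rests on limited evidence, I will first scan vehicle mice with coated and bare threads of equal diameter to verify a persistent deficit.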